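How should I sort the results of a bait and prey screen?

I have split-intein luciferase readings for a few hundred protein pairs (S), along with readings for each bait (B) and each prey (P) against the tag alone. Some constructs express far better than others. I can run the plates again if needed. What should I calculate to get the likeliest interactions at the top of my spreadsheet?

Most people would start with S/(B × P), but that may barely improve on raw signal. Background can rise considerably more slowly than B × P, so the ratio inflates weakly expressed pairs and buries strongly expressed ones.

Rerun with dozens of pairs you presume do not bind, spread over your whole B × P range. For those pairs only, plot log S against log(B × P) and fit a straight line. Now make a column containing log S − intercept − slope × log(B × P), and sort it in descending order. It measures how far each pair exceeds its expected background.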